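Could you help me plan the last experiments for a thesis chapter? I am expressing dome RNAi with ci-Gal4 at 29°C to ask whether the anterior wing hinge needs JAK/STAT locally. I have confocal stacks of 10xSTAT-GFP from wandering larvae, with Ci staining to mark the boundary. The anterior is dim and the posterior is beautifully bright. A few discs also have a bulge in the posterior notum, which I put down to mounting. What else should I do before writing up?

Start by finding out whether that posterior is too bright. The pathway normally limits expression of Unpaired (Upd), its ligand. Removing anterior Dome raises Upd production, and the surplus reaches posterior cells with working receptors. That can change their fate, so your bulge may be extra wing tissue. The first two jobs below matter most.

First, repeat the cross with dominant-negative Dome. Having no intracellular domain, it binds Upd without signalling and keeps it from the neighbours. Its block may be gentler, but it is the better basis for a claim about local requirements.

Second, raise larvae without the hairpin at 29°C and image them alongside fresh knockdowns at identical settings. After background subtraction, divide anterior intensity by control anterior intensity, and posterior by control posterior. I expect a fall in front and a rise behind. Comparing the halves of one disc would conceal the rise and overstate the fall. There is no established fold increase, so you will have to measure yours.

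Third, hybridize an upd probe to early, middle and late third instar discs. The broad distal pattern normally narrows to five hinge spots, whereas depleted tissue should remain strongly and broadly stained. Persistent pouch expression in stat92E mutant clones would give independent support, though it would not establish direct repression.

Fourth, examine the bulges for gain of Nubbin and reduction of the notum marker mirror.

Fifth, express the truncated receptor together with dome RNAi. Your hairpin must recognize only the intracellular region, or it will silence both receptors. Losing the outgrowths would implicate escaping Upd. Image GFP here too, since the evidence for this rescue rests on wing fate.

Finally, skip the reverse experiment with en-Gal4 as a control. Posterior cells rely on JAK/STAT to counter Engrailed's effects on survival and division, and that compartment shrinks severely without it.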